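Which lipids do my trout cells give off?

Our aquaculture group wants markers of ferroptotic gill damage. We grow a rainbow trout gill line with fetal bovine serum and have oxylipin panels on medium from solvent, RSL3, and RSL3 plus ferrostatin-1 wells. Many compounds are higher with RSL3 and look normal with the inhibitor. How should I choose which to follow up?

An oxylipin's concentration in spent medium reflects what the serum supplied, plus what the cells made, minus what they consumed. Killing cells can raise it by ending consumption, while ferrostatin-1 can lower prostaglandins by suppressing everyday synthesis. Your pattern could therefore appear without any ferroptotic release. The evidence for that suppression comes from mouse fibroblasts, so measure it in trout before ranking anything.

1. Set up solvent (V), RSL3 (I), ferrostatin-1 only (F), both drugs (IF), and medium without cells (M) side by side. Use the same serum and incubation time, with independent replicates, and record cell counts and death.

2. Keep a compound as a release candidate only if I exceeds both V and M. One that beats V alone may just be uneaten serum lipid. This could remove much of your list.

3. Confirm that F is above the quantification limit, then calculate F/V. If suppression is negligible, you can read the rescue in the ordinary way.

4. Make the decisive comparison, I/V against IF/F. Fit a two-way ANOVA to log concentrations from the four cell groups and test the RSL3-by-inhibitor interaction. Prioritize compounds whose IF/F is near one and clearly below I/V. Where the ratios are similar, dependence is unresolved even if IF matches V perfectly. Give confidence intervals and absolute concentrations.

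5. Retest the shortlist with another inducer and a genetic rescue, such as FSP1 overexpression compared with its own uninduced cells. Assay the lipids directly, because transcripts cannot demonstrate release.

Both rescues stop peroxidation along with death, so they cannot tell you that cells must die to produce the signal. Before calling a marker specific to ferroptosis, also try other death pathways with TNF-free triggers, as TNF can raise PGE2 itself.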